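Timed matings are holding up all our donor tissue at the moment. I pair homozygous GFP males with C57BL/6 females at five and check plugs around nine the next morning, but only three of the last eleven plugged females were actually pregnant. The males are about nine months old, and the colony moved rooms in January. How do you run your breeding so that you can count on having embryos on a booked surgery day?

I'd use younger, proven studs and confirm pregnancy before committing to surgery. Your ageing males are the likeliest problem, followed by the room.

1. Use singly housed males aged three to six months, rested several days between matings.
2. Give females aged eight to fourteen weeks soiled male bedding three days beforehand, then pair those in proestrus or oestrus.
3. Check plugs by seven or eight, and weigh. A gain of about 2 g by E10.5 suggests pregnancy. Confirm by palpation at E12.5.
4. Allow eight plugged females per surgery day for now, giving about a 90% chance of at least one litter.

Run a few young wild-type males alongside. If they also fail, have the room checked for night lighting and vibration, and order timed-pregnant females, labelling their donor cells virally if necessary.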